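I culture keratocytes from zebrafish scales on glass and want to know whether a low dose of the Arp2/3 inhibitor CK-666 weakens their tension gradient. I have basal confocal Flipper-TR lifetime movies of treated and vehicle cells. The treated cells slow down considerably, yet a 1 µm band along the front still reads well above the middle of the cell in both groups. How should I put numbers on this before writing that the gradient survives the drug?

Hold that conclusion, because your band would read high even if protrusion stopped entirely. Cells on glass have a rim of elevated lifetime 1–2 µm wide, apparently because the outline includes unattached membrane, which reads some 0.25 ns higher than attached membrane. The feature that depends on protrusion is a shallow ramp reaching 10 µm or more inward.

Use your movies to mark advancing and retracting sectors, then bin lifetime every 0.5 µm by distance d from the outline. See where the pooled retracting profile levels off, probably at 2–3 µm, and remove that much from the front as well. Fit τ = a − G·d from there to about 10 µm in each cell, ending earlier if the pooled profiles plateau. Compare G between drug and vehicle over an identical window. A lower G indicates a weaker gradient, however high the border stays.

The window is a working estimate, so verify that rear slopes are about zero and that trimming another micrometre leaves G stable. Keratocyte lamellipodia are thin enough to mix both membranes farther in, which makes the correction approximate.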